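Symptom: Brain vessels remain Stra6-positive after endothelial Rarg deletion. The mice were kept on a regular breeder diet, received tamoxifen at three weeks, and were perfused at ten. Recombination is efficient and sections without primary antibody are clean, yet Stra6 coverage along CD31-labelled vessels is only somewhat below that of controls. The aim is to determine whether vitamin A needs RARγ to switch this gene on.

Likely cause: The diet induced Stra6 while the receptor was still present. Such expression can persist for weeks, so extending the wait is unreliable.

Remedy: Keep Stra6 low until the receptor is gone. Start the next pregnancies on vitamin A-free food at embryonic day 14, since liver stores may defeat a start at weaning. Maintain that diet through tamoxifen at four weeks, then feed 14,000 IU/kg vitamin A from week five until collection at week six. Refeeding recovers control staining. Compare each genotype's gain over mice that were never refed.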